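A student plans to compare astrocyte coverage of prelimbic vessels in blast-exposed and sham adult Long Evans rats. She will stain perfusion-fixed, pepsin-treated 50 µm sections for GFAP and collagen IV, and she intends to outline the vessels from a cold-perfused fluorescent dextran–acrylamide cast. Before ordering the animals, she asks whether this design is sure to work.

**1. What does she gain by outlining vessels from the cast?**

She stops depending on a stain that has gaps. In perfusion-fixed adult rat cortex, segments rich in GFAP very often stain weakly or not at all for collagen IV, even after pepsin. This happens in healthy and blast-injured animals, and it includes large and medium vessels. A collagen IV mask would leave those segments out of her score.

**2. Is the cast sure to work?**

No. It is a sensible first choice, but its record is in mouse brain, where it marks nearly all CD31-positive vessel area and preserves GFAP staining. Its performance in her rats is unproven. She has reason to try it ahead of two alternatives: in mice, injected or perfused tomato lectin can miss about two-fifths of vessel area, and fluorescent gelatin perfusion reduces GFAP-positive area.

**3. What should she do before committing the whole cohort?**

She should run a pilot with both sham and blast-exposed rats. First, she stains spare sections for GFAP, collagen IV and an endothelial marker that remains continuous after pepsin. In z-stacks, she compares the collagen-negative fraction of GFAP-rich and GFAP-poor segments at matched depth and caliber, which shows what a collagen mask would omit.

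Next, she checks that the cast follows the endothelial marker without breaks, including through GFAP-rich stretches. Finally, she compares the area and evenness of GFAP staining in cast brains with those in conventionally fixed controls.

If the cast is continuous and GFAP is preserved, she uses it for the cohort. If it fails either test, she puts the endothelial stain through the same checks and builds her mask from a label that passes both.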